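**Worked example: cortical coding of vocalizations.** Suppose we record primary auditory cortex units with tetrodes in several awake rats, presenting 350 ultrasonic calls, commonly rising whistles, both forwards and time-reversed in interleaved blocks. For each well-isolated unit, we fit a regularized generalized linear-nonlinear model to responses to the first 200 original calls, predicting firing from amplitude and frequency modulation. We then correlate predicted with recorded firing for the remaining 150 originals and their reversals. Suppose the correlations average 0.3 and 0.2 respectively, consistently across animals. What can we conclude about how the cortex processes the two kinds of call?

Let's ask what our correlation responds to. It reflects both how well the fitted model approximates the neuron and how much of the firing is repeatable.

Now imagine a neuron with one fixed response rule and no special treatment of natural calls. We train mostly on rising sweeps, then test on reversals, which mostly fall and have flipped envelopes. Our simplified, regularized model is poorly constrained there, so we'd expect worse predictions anyway. Holding out 150 originals doesn't help, because they still resemble the training set. Could this cost 0.1 in correlation? It easily could, since reversal changes the very features we fit, and the bias would recur in every rat.

We could also get a gap if reversals evoke less reliable firing, which we can check from repeated presentations. Interleaving makes recording drift an unlikely explanation.

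So we can conclude only that a model trained on originals predicts originals better. We haven't shown that cortex processes the two kinds differently. We should fit the first 200 reversals too, plus a balanced mixture, and test each model on both held-out sets relative to their noise ceilings. If the advantage follows the training set, mismatch explains it. If originals still win, we have evidence of a real asymmetry.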